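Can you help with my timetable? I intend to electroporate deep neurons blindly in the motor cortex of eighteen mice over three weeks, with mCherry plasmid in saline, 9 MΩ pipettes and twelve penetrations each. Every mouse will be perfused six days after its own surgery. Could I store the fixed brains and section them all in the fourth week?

Unequal expression times would be the common objection, but your fixed six-day interval removes it.

Batching does leave you relying on an early signal while a later step goes unchecked. Contact is registered before the membrane opens, and only afterwards can pipette fluid enter and, possibly, derange the cell's ion gradients. That cause is unconfirmed. Still, saline in mouse cortex produces good contacts and practically no labels, in the little work available, so you could use all eighteen animals before learning anything.

Replace it with internal solution built on 125 mM potassium gluconate (pH 7.3, 290 mOsm). End each advance at 8–10% extra resistance, and test silent cells with 2–5 ms pulses of 10–200 nA, skipping any that never fire. Then operate on three mice and pause until you have sectioned them. If you find roughly two neurons per brain at your logged sites, go on and batch the rest.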